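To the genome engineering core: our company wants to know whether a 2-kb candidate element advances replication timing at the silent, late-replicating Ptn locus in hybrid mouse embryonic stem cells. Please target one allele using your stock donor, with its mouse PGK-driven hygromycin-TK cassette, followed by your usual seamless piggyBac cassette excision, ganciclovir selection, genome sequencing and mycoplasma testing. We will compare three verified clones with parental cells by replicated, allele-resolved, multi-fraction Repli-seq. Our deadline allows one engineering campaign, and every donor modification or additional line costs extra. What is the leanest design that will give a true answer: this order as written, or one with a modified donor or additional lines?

We should start with what could advance replication apart from the candidate. An active PGK promoter inside a silent, late domain is an obvious suspect, since transcription can shift timing. That would matter if we measured cells still carrying the cassette, but seamless excision removes promoter and marker together, leaving only our 2 kb. Could the locus remember having been transcribed? It is conceivable, but timing is re-established every cell cycle, and excision and clonal expansion put many divisions between cassette and measurement. That hardly justifies paying for a cassette-only line taken through the same steps.

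We might also worry that the locus silences the marker. This could reduce hygromycin-resistant colonies or let unexcised cells survive ganciclovir, but mouse PGK generally works well in embryonic stem cells, and genome sequencing will expose any survivors that kept it. The same sequencing covers transposon reintegration, copy number changes and loss of the other haplotype, so none of these should reach our verified clones.

As for the comparison, every clone carries an untouched allele in the same nucleus, which controls for culture state and cell sorting. The two haplotypes might naturally differ in timing, but the parental profile measures that. Three clones guard against a clonal oddity, and replicated multi-fraction profiles should resolve even a partial advance.

That leaves whether any 2-kb insertion would do the same. Such an insert is tiny against a domain of hundreds of kilobases, and we have no particular reason to expect neutral DNA to advance it. A scrambled insert would help dissect which sequence features matter, but the company is asking whether this element works at this site.

We should place the order as written, with the stock donor and no additional lines, and compare the three verified, excised clones with parental cells. We can be confident that this is the leanest design that answers the question.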